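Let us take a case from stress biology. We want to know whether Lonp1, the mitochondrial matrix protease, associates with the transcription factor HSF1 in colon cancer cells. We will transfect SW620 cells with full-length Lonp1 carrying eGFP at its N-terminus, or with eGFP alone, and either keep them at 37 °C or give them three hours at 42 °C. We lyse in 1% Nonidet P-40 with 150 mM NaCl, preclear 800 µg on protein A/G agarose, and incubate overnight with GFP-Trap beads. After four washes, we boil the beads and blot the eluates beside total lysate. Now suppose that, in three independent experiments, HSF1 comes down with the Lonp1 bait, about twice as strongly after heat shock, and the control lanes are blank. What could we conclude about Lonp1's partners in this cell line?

I first want to know where this bait ends up. Lonp1 enters the matrix using an N-terminal presequence, which is cleaved after import. Putting eGFP ahead of it should largely block import, leaving overexpressed, unprocessed and possibly misfolded Lonp1 outside mitochondria. Any molecules that were imported and processed would lose the tag, so GFP-Trap would select the mislocalised population anyway. That affects essentially all of my bait.

HSF1 lives in the cytosol and nucleus and binds chaperones such as HSP70, which would also gather on a stranded precursor. Heat could increase that association, or activate HSF1 into trimers that are recovered more efficiently, easily giving a twofold change. Blank controls exclude binding to beads or eGFP, but well-folded eGFP does not mimic a misplaced protease.

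I would conclude only that HSF1 co-precipitates with this artificial fusion, leaving native Lonp1's partners unestablished. I would check the fusion's location by imaging, then immunoprecipitate endogenous Lonp1 with a knockdown control, or use a C-terminal tag at near-native levels after verifying import and processing. Because detergent mixes the compartments, I would also want proximity ligation or crosslinking before lysis to show that the proteins meet in intact cells.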